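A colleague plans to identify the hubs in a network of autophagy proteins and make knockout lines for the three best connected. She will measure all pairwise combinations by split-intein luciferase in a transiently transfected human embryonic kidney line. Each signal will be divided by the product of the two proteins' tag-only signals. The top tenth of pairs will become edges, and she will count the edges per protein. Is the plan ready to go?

The edge scores need changing before any hubs are counted. In transiently transfected HEK 293T cells, background, probably produced by weak association of the intein halves, lags behind the tag-only product, rising about fivefold as the product rises tenfold. She should expect this in her kidney line and measure it. Division would then favour pairs with faint controls and suppress those with strong ones. Since a protein carries its control value into all of its pairs, the error accumulates in its edge count and can decide which genes get knocked out.

She should designate dozens of biologically implausible pairs in advance, distributed over the full range of products, and measure them with the rest. A regression of log signal on log product for that set supplies the expected background. Every pair's edge score is its log signal less that expectation. Implausible pairs withheld from the regression should score evenly from low products to high.

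One usable edge threshold is the 95th percentile of the negatives' scores, bearing in mind that some real edges will be missed. She should build the network from these scores and only then choose her three knockouts.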